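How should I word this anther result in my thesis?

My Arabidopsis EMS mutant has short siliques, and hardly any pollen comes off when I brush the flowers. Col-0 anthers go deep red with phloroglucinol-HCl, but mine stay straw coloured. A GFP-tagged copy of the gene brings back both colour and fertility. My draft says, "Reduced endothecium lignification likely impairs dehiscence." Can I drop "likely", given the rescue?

Even "likely" goes too far, because you haven't examined opening or contents. Phloroglucinol reacts chiefly with coniferaldehyde residues. Straw-coloured anthers can have ordinary lignin autofluorescence and split on schedule, with little to brush off because the pollen has died. Your rescue ties both traits to the gene without tying them to each other.

Take at least three plants each of mutant and Col-0. Most importantly, cut toluidine blue sections at stages 11 to 13, checking for an open septum at 12 and stomium at 13, and Alexander-stain intact anthers. Don't stop at stage 11, as pollen can disappear later. Pollen held in closed or late-opening anthers supports failed dehiscence. Green, collapsed grains in normally opening anthers mean abortion.

Then image cleared anthers at identical settings, exciting at 405 nm and collecting at 420–530 nm. Retained endothecium fluorescence suggests changed composition, while its loss supports reduced deposition.

How often the stain misleads is unknown, so let your own anthers decide. Meanwhile, write: "Reduced staining suggests altered lignin content or composition. The cause of low pollen release is undetermined."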